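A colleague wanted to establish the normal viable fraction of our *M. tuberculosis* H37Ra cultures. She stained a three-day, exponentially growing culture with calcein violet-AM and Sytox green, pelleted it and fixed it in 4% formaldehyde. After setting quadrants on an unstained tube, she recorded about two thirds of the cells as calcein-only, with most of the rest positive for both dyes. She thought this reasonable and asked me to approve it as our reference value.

Redraw the gates before adopting that value, and work from an expectation of 90–95% calcein-only and 0–5% Sytox-only. Two thirds can seem plausible for a waxy organism that has been spun and fixed, but calcein enters these cells readily and formaldehyde preserves both stains.

The likeliest fault is the quadrant. An unstained tube cannot show the background Sytox signal of living cells, so its boundary may slice through the healthy population. Keep that tube for the calcein threshold. Then open the dual-stained, untreated sample and extend a polygon along the Sytox axis until it encloses the entire live cluster. Define the dead gate with dual-stained, heat-killed cells, and count the remaining upper region as double-positive.

If a large double-positive population remains, check the inoculation date. A reading of 60–70% is typical of cultures more than a week old.

The expected range comes from H37Rv in a single laboratory and has not been established for H37Ra. I would sign off once mixtures containing 0, 25, 50, 75 and 100% killed cells read back correctly.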